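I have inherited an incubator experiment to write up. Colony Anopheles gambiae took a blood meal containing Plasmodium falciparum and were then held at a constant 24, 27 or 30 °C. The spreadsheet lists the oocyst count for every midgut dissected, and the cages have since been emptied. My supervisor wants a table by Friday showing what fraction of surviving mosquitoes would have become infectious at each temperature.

The natural first move is to copy oocyst prevalence into the infectious column. That should serve at 24 and 27 °C, where almost every mosquito with oocysts goes on to have sporozoites in its glands. Above 28 °C, though, heat also defeats infections that have already established. At a constant 30 °C, I should expect only about one in seven to reach the glands, so my hottest row would be roughly sevenfold too high.

I need O × C for each row, where O is oocyst prevalence and C is the probability that an oocyst-positive mosquito ever becomes gland-positive. Without gland data, I must borrow C for this species pairing at the matching temperature. Because C is conditional on having oocysts, I am not counting early losses twice.

For intervals, I will multiply random draws of O and C, allowing C at 30 °C to span roughly a tenth to a fifth. That value rests on thin laboratory evidence, so I will mark it as borrowed and ask that the next feed include daily gland dissections until prevalence levels off.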